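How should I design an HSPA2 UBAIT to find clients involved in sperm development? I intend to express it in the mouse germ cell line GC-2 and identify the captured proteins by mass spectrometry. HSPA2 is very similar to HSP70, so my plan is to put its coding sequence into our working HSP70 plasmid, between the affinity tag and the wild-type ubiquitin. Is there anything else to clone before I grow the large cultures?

Yes, clone a version with K48R ubiquitin, in which lysine 48 becomes arginine, and treat it as your lead construct. Resemblance to HSP70 is a poor guide here. HSC70 is also a close relative, but in U2OS cells it returns next to no significant partners with wild-type ubiquitin and at least hundreds with K48R, while HSP70 tolerates both. HSPA2 in a germ cell line could follow either pattern.

You can settle the choice with four plasmids: the two HSPA2 traps and a ΔGG derivative of each. Removing those last two glycines prevents conjugation. Make sure each control has the same residue at position 48 as its trap.

Transfect them into GC-2 cells in parallel, and check bait abundance and conjugate ladders by western blot. Then do small pull-downs and look for known HSPA2 partners that the line expresses. Your original design is worth keeping only if it enriches them over its control roughly as well as the mutant does.

Hold off on the large cultures, and begin with the K48R cloning and this pilot.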